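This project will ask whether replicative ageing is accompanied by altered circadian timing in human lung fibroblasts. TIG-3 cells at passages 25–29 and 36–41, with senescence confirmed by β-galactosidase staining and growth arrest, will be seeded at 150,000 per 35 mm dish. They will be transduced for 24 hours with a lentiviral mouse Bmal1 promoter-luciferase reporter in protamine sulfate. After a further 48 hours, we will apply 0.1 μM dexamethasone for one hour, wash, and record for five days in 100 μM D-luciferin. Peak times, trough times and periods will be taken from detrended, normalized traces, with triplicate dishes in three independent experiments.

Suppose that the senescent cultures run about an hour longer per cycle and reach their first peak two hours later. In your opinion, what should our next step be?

Dexamethasone resets the cells through the glucocorticoid receptor, and the reporter then follows their free-running rhythm. The first peak therefore reflects both resetting and clock speed, while the spacing of later peaks gives the period. Using a mouse promoter is unlikely to mislead here, because its ROR and REV-ERB control elements are conserved and both groups carry the same construct.

If it holds across the three experiments, I would accept the longer period as evidence of a slower clock in senescent cultures. That slowing could explain roughly half of the first-peak delay. Next, I would repeat the comparison with forskolin, which resets through cAMP, to learn whether the remaining delay is specific to glucocorticoid signalling.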